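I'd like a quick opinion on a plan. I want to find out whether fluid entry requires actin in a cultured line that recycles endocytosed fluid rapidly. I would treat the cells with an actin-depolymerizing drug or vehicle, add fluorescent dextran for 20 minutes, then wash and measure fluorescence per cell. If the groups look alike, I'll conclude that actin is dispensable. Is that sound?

Accumulated dextran is entry minus exit, so a drug that slows both can look inactive. Latrunculin A can hide a large entry defect this way in fly S2R+ cells, and your line may share that risk. Equal signals at 20 minutes therefore would not support your conclusion.

Add a pulse of about 1 minute, using pH-insensitive dextran and identical pretreatment for drug and vehicle. Subtract an on-ice background and compare the drug-to-vehicle ratios at both times. If they match, keep your usual pulse. If an early deficit fades, measure entry with the short pulse and test efflux by chasing preloaded cells.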